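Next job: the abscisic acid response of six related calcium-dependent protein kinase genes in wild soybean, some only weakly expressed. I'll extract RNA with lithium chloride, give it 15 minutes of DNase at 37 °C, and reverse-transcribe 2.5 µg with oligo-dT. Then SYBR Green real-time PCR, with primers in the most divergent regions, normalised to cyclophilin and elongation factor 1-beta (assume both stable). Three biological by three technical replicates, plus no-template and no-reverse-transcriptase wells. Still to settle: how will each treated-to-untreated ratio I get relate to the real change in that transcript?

Let's follow one transcript from tissue to threshold cycle. We lose some during lithium chloride precipitation, and oligo-dT copies only a fraction as far as our amplicon. Those losses differ between genes, but we compare each gene with itself, so they cancel provided RNA quality is similar. The stable references then correct for input. What could fail to cancel?

First, we could have leftover genomic DNA, since a short DNase treatment may leave traces that matter for weak transcripts. A constant background pulls ratios towards one: if it equals the untreated signal, a true fourfold induction reads as 2.5-fold. But our no-reverse-transcriptase wells measure exactly this. If they come up at least five cycles later, DNA supplies roughly 3% of the signal or less, which is negligible.

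Second, we could amplify an abundant relative along with a scarce target. Soybean's duplicated genome makes that worth considering, but primers in the most divergent regions are the right defence. Substantial cross-amplification is unlikely if their 3′ ends also mismatch the closest duplicates. Melt curves and the no-template wells will reveal primer dimers.

Third, we might assume perfect doubling when amplification is slightly less efficient. At 90% efficiency, a true fourfold change would read as roughly 4.5-fold. That shifts the size modestly, and a dilution series for each primer pair lets us correct it.

So we should expect each normalised ratio to track the real fold change in that polyadenylated transcript, in both direction and approximate size, with no built-in distortion from this workflow. We calculate it using measured efficiencies and the geometric mean of the two references. The weakest genes will be noisier, and if an untreated sample lies beyond the quantifiable range, we report its induction as a lower bound.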